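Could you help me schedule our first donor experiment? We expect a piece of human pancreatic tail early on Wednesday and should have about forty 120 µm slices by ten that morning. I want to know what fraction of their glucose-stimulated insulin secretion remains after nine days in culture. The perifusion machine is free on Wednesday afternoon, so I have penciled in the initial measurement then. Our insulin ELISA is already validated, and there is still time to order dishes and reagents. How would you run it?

The change that matters most is moving your booking to Thursday. Newly cut slices go through a spell of weak glucose responsiveness that seems to outlast the usual washes. With Wednesday as your denominator, day nine could appear fully preserved even after a real decline.

Before the tissue comes, coat 35 mm gas-permeable perfluorocarbon dishes with collagen and fibronectin. Avoid submerged transwells, where the slice interior can run short of oxygen overnight. Prepare BrainPhys containing 2% insulin-free B27, GlutaMAX, glutamate, HEPES and antimicrobials, with glucose at 5.5 mM final. To curb self-digestion, add aprotinin and chymostatin at 10 µg/mL each and soybean trypsin inhibitor at 100 µg/mL.

On Wednesday at ten, plate a maximum of three slices per dish in 1 mL. Let them recover in a humidified 30 °C incubator at atmospheric oxygen, and arrange medium changes every 8–12 hours.

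On Thursday at ten, transfer the baseline slices to Krebs buffer with 3 mM glucose and shake them at 37 °C for 60–90 minutes. Put three or four in each chamber and run the same warm buffer through at 100 µL/min for 90 minutes. At about one o'clock, begin collecting every minute while you apply 3 mM glucose, 16.7 mM glucose, 3 mM again and finally 30 mM KCl.

Repeat that assay on day nine. For each run, express every fraction as a multiple of mean basal insulin. Then divide the day-nine area under the glucose response by Thursday's, always within one donor. Look for flat basal secretion and clear rises with glucose and KCl, but don't insist on two phases. Check raw insulin as well, since leaky slices give low indices.

This timing has only limited support, and rested slices may still differ from the pancreas in vivo. If you can spare consecutive slices, run some on Wednesday to see the effect yourself. No correction factor can substitute for Thursday's run.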